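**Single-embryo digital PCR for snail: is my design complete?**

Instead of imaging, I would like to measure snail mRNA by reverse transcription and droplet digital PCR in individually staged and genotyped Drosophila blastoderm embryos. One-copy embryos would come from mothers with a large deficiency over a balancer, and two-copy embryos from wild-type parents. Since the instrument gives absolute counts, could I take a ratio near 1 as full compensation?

**Accepted answer:** You could not from that cross alone. The snail ratio is roughly 0.25 higher when the mother supplies the deficiency, so partial compensation can look full however accurately you count.

Also mate deficiency males to your wild-type females, and process both directions with the controls. For each, divide the mean one-copy count by the mean two-copy count. If the leading explanation, the mother's genotype, is right, this added cross is the fairer comparison because its mothers match the controls. Should the ratios differ, publish both and treat the paternal one as your starting estimate.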